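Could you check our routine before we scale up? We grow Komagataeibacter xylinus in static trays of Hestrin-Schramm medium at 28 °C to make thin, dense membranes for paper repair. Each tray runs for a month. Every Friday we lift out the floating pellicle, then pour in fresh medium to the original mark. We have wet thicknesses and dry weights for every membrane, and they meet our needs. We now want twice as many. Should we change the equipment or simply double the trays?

Double the trays and keep your routine.

Adding medium causes trouble when a pellicle stays in the vessel to be grown into a thick slab. As it gains weight, the additions submerge it, a new one forms overhead, and the harvest comes apart in sheets. The remedy there is to let the first pellicle grow into mesh with roughly 1 mm openings, fixed at the starting liquid level.

You take the pellicle out before you pour. There is nothing left to submerge, and the new film that forms is exactly the product you want. Mesh would only add a peeling step and some loss of material.

Use the same tray dimensions, fill depth and inoculum for the extra cultures, and put them where they will stay still, ventilated and near 28 °C. Continue harvesting weekly and refilling afterwards. Wash and dry the membranes as before, then compare their thicknesses and dry weights with your existing records to confirm that the new trays meet the same specification.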